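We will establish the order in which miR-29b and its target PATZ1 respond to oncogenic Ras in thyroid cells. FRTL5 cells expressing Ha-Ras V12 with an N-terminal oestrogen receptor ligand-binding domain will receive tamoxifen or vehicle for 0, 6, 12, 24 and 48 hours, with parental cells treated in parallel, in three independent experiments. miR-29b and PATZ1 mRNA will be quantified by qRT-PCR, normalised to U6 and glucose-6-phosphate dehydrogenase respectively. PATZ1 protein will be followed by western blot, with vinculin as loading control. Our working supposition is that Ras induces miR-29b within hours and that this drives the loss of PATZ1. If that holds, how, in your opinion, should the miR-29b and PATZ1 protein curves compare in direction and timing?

The receptor domain holds already synthesised Ras inactive until tamoxifen releases it, so signalling starts quickly and from a defined time. A microRNA must then accumulate before it can repress its target, and existing target protein must turn over before the blot changes.

One might ask whether the fusion signals differently from ordinary Ras V12. To mislead here it would have to engage different pathways, but the N-terminal position leaves the effector-binding region and C-terminal membrane anchor intact. Modest differences in strength would alter the pace without reversing the order. Vehicle-treated and parental cells cover leakiness and effects of tamoxifen itself, so the system suits the question.

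If the supposition holds, the curves should move in opposite directions, with miR-29b leading. It should be rising by roughly 6 to 12 hours, while PATZ1 protein should fall later, probably most clearly at 24 to 48 hours, with the lag depending on its half-life. Control curves should stay roughly flat. That sequence would support the proposal that miR-29b drives the loss of PATZ1.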